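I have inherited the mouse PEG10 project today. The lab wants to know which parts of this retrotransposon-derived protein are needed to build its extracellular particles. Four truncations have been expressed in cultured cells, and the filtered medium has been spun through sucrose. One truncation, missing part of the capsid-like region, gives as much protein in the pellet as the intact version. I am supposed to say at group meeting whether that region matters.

What have I actually seen? Only that protein sediments. Assembly-defective Gag can pellet abundantly without forming particles, perhaps on shed membrane. The evidence is slim and I don't know whether PEG10 does likewise, so I need to look. I'll fix cells expressing the truncation, intact protein or empty vector for thin-section electron microscopy, using independent transfections. Shells resembling the intact protein's, including released ones, would justify calling the region dispensable. If I find none, I'll image the pellet as well. Meanwhile, my slide will read, "Released in pelletable form; particle formation undetermined."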